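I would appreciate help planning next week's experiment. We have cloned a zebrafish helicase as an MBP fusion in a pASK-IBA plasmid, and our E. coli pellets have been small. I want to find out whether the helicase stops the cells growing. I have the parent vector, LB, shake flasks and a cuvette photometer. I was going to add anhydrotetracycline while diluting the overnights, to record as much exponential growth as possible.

Hold the inducer back until OD600 0.5. Given at the outset, it can slow E. coli carrying the parent vector with no insert. Comparing induced with uninduced cells would then exaggerate the helicase's effect, while comparing with the struggling parent could make a real effect disappear. Waiting can avoid both errors and still leaves time to see growth stop.

1. Start at least three independent overnights each of construct and parent vector in the same host. Include the plasmid-free host without antibiotic, remembering that it can grow normally even when vector-bearing cells suffer.
2. Dilute to OD600 0.05 in LB without inducer.
3. Let each flask reach 0.5 in its own time, then divide it. Give one portion 0.2 µg/mL anhydrotetracycline and the other an equal volume of solvent.
4. Measure immediately and every 30 minutes for four hours. Dilute samples into the photometer's linear range.
5. Examine the parent vector first. Its two curves should coincide. If they do not, use less inducer or add it later, and confirm that the helicase is still produced.
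6. Since exponential growth will soon end, count doublings over a period fixed in advance, such as two hours: D = log2(final OD / OD at induction).
7. Calculate ΔD = D(induced) − D(uninduced) for each original flask. Inhibition appears as a more negative ΔD with the helicase than with the parent.
8. Check microscopically for filaments, which distort OD. If you find inhibition, repeat with a small tag, because MBP is bulky.

This short window could miss a weak or delayed effect. Should you need longer, try inducing the parent at 0.1, 0.25 and 0.5, and use the earliest density that leaves its growth untouched. The recommendation of 0.5 rests on little evidence, so step 5 is what establishes it for your strain.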